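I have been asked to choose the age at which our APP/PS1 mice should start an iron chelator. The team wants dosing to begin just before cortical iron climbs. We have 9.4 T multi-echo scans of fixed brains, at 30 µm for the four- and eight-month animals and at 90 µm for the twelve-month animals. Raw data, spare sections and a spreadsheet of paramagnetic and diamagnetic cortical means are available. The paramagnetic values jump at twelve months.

The start date depends on that jump being biological, but it falls exactly where voxel size changes. I might expect large voxels to cancel opposing sources and shrink both components, making the jump an underestimate. Yet with DECOMPOSE-QSM in this tissue, coarsening raises mean paramagnetic susceptibility (PCS) and lowers diamagnetic magnitude (|DCS|). Unchanged cortex could appear to gain iron. I need the whole age curve at one resolution.

1. I will denoise the complex data and keep comparable echoes at every age, within about 3–15 ms.
2. I will crop the younger animals' k-space to 45, 60 and 90 µm at a fixed field of view. Reaching 90 µm means keeping the central third along each axis.
3. At each size I will redo unwrapping, background removal, per-echo inversion and decomposition, holding kernels constant in physical units. The oldest brains get the same pipeline. Averaging finished maps would miss the reconstruction bias.
4. In matched cortex without vessels or artifacts, I will plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size. This shows how large a jump resolution alone produces. There is no universal correction factor to borrow.
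5. I will check that PCS plus signed DCS approximates the echo-averaged susceptibility, remembering that a wrong split can also add up.
6. I will compare all three ages at 90 µm and request ferritin and amyloid stains, since neither component is chemically specific.

If the rise survives and staining supports it, I can recommend starting around eight months. If it vanishes, these scans do not identify a starting age. Evidence for the bias is limited and rests on downsampled data, so I would also like one stored brain scanned at both sizes, to see whether cropping reproduces a real coarse acquisition.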